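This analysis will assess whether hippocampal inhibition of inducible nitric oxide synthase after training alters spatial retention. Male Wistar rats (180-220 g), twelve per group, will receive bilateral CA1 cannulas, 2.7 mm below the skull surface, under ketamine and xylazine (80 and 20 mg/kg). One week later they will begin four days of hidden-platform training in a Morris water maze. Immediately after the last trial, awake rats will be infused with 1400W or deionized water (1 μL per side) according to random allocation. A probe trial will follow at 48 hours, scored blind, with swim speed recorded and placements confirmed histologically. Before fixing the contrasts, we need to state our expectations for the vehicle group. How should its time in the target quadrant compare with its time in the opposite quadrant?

Let's start with what the probe measures. With the platform removed, quadrant time records where the rat chooses to search. If it remembers nothing, we expect about 25% in each quadrant, with no consistent difference between target and opposite. Circling the wall or swimming slowly would not by itself favour the target. The release point could bias early swimming, so we should use one equidistant from the two quadrants being compared.

Could surgery leave our controls unable to learn? The cannulas injure overlying cortex and a little dorsal hippocampus, but abolishing place learning generally takes substantial bilateral hippocampal damage. Narrow tracks spare most of the structure, and a week allows the anaesthetic to clear and the acute effects of surgery to subside. A modest cost is possible, but one large enough to erase quadrant preference is unlikely. The training curves, collected before any infusion, will show whether the rats learned.

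We should also consider the vehicle, since deionized water is hypotonic and arrives during consolidation. One microlitre per side could injure cells near the tip, but it equilibrates quickly with tissue fluid. To flatten the probe result, it would have to disrupt a memory built over four days, most of it already consolidated. That is unlikely, and both groups receive the same solvent. A 48-hour delay is also well within normal retention after such training.

So we should expect vehicle rats to spend clearly more time in the target quadrant than in the opposite one. As a rough estimate, that means 35–45% against 15–20%, or about 21–27 seconds against 9–12 in a 60-second probe. We can specify target minus opposite as a positive within-rat contrast in controls, then test the effect of 1400W by comparing that difference between groups.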